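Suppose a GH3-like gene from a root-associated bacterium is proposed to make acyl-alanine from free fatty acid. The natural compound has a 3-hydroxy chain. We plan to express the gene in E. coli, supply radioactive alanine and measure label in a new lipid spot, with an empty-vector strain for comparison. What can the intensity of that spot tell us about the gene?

Start from what a spot requires:

Signal above control = product formed × fraction recovered × signal per unit of product.

Formation needs active enzyme, fatty acid, amino acid, ATP and Mg²⁺. In living cells, neither substrate supply nor product survival is under our control. A zero therefore cannot be assigned to the enzyme. Indeed, ornithine-acylating OlsH can read zero in E. coli, on sparse evidence, while being clearly active in supplemented lysate. Which factor fails is unknown, and for this alanine candidate the same outcome is only a risk.

It follows that we should set the inputs ourselves. Give expression and control lysates detergent-dispersed fatty acid, 35 µM labelled alanine, 4 mM ATP and 2 mM MgCl₂. Incubate for 30 minutes at 30 °C, extract and chromatograph.

Both formation and recovery can also vary with the acid, so one acid cannot stand for another. OlsH gives a much fainter signal with hydroxy acid than with palmitate. We should therefore test both separately and retain the gene if either produces a lipid that the control lacks.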